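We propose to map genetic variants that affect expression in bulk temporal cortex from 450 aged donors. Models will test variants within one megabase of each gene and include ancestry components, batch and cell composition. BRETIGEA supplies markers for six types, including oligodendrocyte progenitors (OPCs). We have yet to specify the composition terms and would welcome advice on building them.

Unlike batch, these terms will be inferred from published lists. A list measures something only insofar as its entries share variation, yet an estimator produces tidy output regardless. Availability is thus a poor basis for inclusion.

The weak list in this tissue is the OPC one. Its median correlation between markers is around 0.1, where the rest reach 0.4–0.8, and different subsets give different estimates. The reason is unknown, as is the effect on your associations, but you could not claim that they were independent of progenitor abundance.

Please specify five default terms: neuron, astrocyte, microglia, oligodendrocyte and endothelial. Then state how you will confirm that choice. Report median pairwise Pearson correlations for the top 100 markers of all six types, treating 0.1 as poor and 0.4 as usable, though neither is a validated cutoff. Also report agreement among 100 sets of estimates, each from a random 50 of the top 500 markers, or 25 of the top 250 for OPCs. Omit types that do badly on both, and enter SVD scores for the remainder.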